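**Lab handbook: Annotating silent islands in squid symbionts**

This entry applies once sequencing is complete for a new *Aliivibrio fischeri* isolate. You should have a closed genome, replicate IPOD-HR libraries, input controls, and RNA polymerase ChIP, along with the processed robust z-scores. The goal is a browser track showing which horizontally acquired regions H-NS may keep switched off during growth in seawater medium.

1. **Inspect known silent islands without assuming they are peaks.** Bound DNA can be depleted from the interphase that IPOD collects. In *Vibrio cholerae*, AT-rich foreign regions overlapping H-NS often form long troughs, while positive domains are GC-richer and favor metabolic genes. Establish the sign for each organism and protocol.

2. **Call positive domains.** Smooth at 256 bp and 512 bp to reduce local noise. Take the 256 bp track's 90th percentile as a starting threshold (75th for loose calls). Seed where the 512 bp track's median over 1,024 bp or more exceeds it. Extend while that holds, stopping at zero crossings.

3. **Multiply the scores by −1 and call again with fresh thresholds.** This step matters most, because no peak cutoff can recover a trough. Store the classes separately.

4. **Verify troughs in IPOD versus input before polymerase subtraction.** Reject those that appear only afterward, since the correction can push heavily transcribed genes below zero.

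5. **Require silence and reliable data.** Keep reproducible domains with low polymerase occupancy or expression and adequate uniquely mapped input. Mark poorly mapped repeats as missing, because their scores are uninformative.

6. **Identify the silencer's class.** Test each against the rest of the genome for AT content, mobile elements, and known binding, using length-preserving permutations. Filtering by composition first would make this circular. In our isolates, favor the negative class but retain both.

7. **Use a deletion strain if one exists.** Hold the wild-type boundaries fixed and look chiefly for more polymerase and RNA. Assess domains individually, because averages hide a responsive subset. Expect scores to rise where the lost protein caused depletion.

8. **Label calls as candidates until binding or deletion data support them.** The depletion mechanism is unproven, and the link to H-NS depends mostly on ChIP-seq from a different *V. cholerae* strain.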